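Reading inspiratory density changes in a fixed CT slice

In ventilated pigs imaged by contrast-enhanced dynamic CT midway between carina and diaphragm, lung density rises cranially by about 3 HU per millimetre across neighbouring slices. Between expiratory and inspiratory breath holds, about a third of the slice moves more than 5 mm caudally. The dynamic slice tracks whole-lung values closely overall, but its inspiratory fall in density is roughly 40 HU smaller than the fall between whole-lung breath holds. Reading a fixed slice as the same tissue throughout the breath, or as a stand-in for the whole lung, can therefore misjudge the size of the change.

Inspiration probably carries denser tissue into the plane and masks part of the fall. However, a few millimetres of movement would account for only about 5–15 HU, and movement during tidal breathing may differ from that between breath holds. Much of the 40 HU gap could instead come from breath holds allowing extra recruitment and collapse, or from the slice inflating differently from the rest of the lung. Do not use that gap as a correction.

The gradient applies to healthy and saline-lavaged pigs taken together, at PEEP 5–12 cmH2O and tidal volumes of 7–15 mL/kg. Normally aerated fraction falls cranially, while atelectatic fraction correlates only weakly with position. Both still change less in the slice than between whole-lung breath holds, by about 7 and 3 percentage points respectively. The gradient is reportedly absent in non-contrast breath-hold scans of pigs injured with oleic acid, and in patients with ARDS, who have no equivalent slice. Results differ between labs, so check your own system even if it matches this one.

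By default, report the observed fall uncorrected, as a change in a fixed plane. Subtracting gradient times displacement to recover the tissue's own change is unproven.

To check, compare mean density in three adjacent 5 mm slices, centred on yours and acquired simultaneously during ventilation, in a few animals. Use your usual contrast and segmentation, keep breath phases and injury groups separate, and confirm caudal movement with a landmark. This addresses motion, not agreement with the whole lung.

If density rises cranially and tissue moves caudally, report an inspiratory fall as a probably conservative estimate of the tissue's own change. Otherwise, do not call it conservative: a flat profile implies little motion bias, and density that falls cranially may exaggerate the fall.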